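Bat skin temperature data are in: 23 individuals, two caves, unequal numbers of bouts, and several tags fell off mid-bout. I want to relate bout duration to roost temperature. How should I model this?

I'd use a mixed-effects survival model with one row per bout, treating bouts cut short by tag loss as right-censored. Dropping them, or counting them as complete, biases durations downward because long bouts are the likeliest to be interrupted. A lognormal accelerated failure time model is a good start, and in R's brms it is `duration | cens(censored) ~ temp_c + cave + s(winter_day, k = 4) + (1 | bat)`, with `family = lognormal()`. Code censored bouts as 1 and centre temperature. The exponentiated slope is then the factor by which duration changes per degree.

The bat intercept handles repeated and unequal numbers of bouts, so keep even bats with only one. Cave should be fixed, as two levels can't support a variance estimate. Date matters because bout length changes through winter along with temperature. With 23 animals, I'd add little else beyond sex or initial mass, and use weakly informative priors.

Plot temperature by cave before fitting. If the ranges barely overlap, the cave and temperature effects will be hard to separate. Splitting temperature into each bat's mean and each bout's deviation from it shows whether the same bat stays torpid longer when it's colder. Take temperature from the nearest roost logger, since skin temperature partly reflects the response itself.

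Inspect the tag losses carefully, because a detached tag reads roost temperature and can look like one splendidly long bout. Censor at the last time you're confident it was attached, which may mean discarding everything after the final arousal. Tags are also often groomed off during arousals, and if that arousal was recorded, the preceding bout is complete. Exclude the first bout after handling, and apply one arousal threshold throughout.

Check the fit against Kaplan–Meier curves, try a Weibull if it's poor, and refit without censored bouts as a sensitivity check. If roost temperature shifts substantially within bouts, use a Cox model with time-varying temperature and a bat random effect, available in coxme.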